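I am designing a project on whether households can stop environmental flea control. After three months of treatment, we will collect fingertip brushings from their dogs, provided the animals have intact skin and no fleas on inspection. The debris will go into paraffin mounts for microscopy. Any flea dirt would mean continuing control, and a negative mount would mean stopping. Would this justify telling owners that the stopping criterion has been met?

Lightly contaminated brushings from such dogs often read negative under the microscope yet positive on wet blotting paper. With divided samples, microscopy catches only about half of the dogs that either test flags. Your decision turns on those traces, so a negative mount is insufficient.

Keep back some dry debris, free of hair and bloody crusts. Sprinkle it over folded white blotting paper (37 × 100 mm), give it three drops of sterile water and read reddish halos after ten minutes' drying.

Crust halos could prolong control needlessly. On a pilot series, read the halves blind and map the paper at ×40 before wetting. Count halos from dark red commas or round particles as dirt, reject those from crusts, and treat unmapped ones as inconclusive. Check for scratched skin when only paper reacts.

If the extras are dirt, try first a rule of continuing whenever either half is positive, though halving may not improve on one whole-sample test. Require a negative paper before telling any household that it meets the criterion.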